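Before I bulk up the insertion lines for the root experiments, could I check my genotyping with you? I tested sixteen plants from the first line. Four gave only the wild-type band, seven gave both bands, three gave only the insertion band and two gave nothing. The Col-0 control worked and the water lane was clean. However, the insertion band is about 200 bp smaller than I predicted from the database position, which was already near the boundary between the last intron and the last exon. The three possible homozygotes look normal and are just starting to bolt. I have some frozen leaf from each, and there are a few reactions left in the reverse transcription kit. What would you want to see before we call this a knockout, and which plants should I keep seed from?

I'd want a sequenced junction and evidence that the intact transcript is gone. Your genotyping looks sound, with 4:7:3 fitting 1:2:1 and the two blanks probably being failed DNA preps.

Sequence the insertion band with the border primer first. A 200 bp discrepancy is common, since database positions are approximate and borders get truncated, but here it could put the insertion in the intron, exon or 3′ UTR. An intronic insertion can be spliced out, and a late one can leave a working protein.

Reconfirm the three homozygotes, then spend your RT reactions on two of them and a wild-type sibling, provided the gene is expressed in leaf (otherwise use seedling roots next generation). From each cDNA, amplify upstream of, across and, if possible, downstream of the insertion, plus a reference gene. Use DNase-treated RNA and intron-spanning primers where you can. Losing the product across the insertion shows disruption, but if upstream transcript remains, call it a likely truncation allele and check whether an essential domain is lost. I'd order an earlier exon allele now if your other lines don't include one.

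Keep seed separately from all three homozygotes, two wild-type siblings as matched controls and two heterozygotes as backup, and sleeve them before they tangle. Normal-looking shoots don't rule out a root phenotype.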